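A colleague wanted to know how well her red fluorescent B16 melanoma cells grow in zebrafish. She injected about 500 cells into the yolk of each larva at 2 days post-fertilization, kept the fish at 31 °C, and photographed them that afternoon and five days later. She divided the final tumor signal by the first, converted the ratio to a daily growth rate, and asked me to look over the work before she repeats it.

Repeat it with daily imaging, and inject a second group in the perivitelline space at the same temperature. Yolk grafts may expand, hold steady, or shrink, even when the same cells thrive elsewhere.

Her two photographs could also straddle a peak. B16 in yolk at 31 °C can gain roughly 70% in three days, then fall sharply at 5 to 6 days post-fertilization, just before her endpoint. Her daily rate would blend that growth with the loss. Results vary among labs, so she needs to see whether her own curve turns at all.

She should calculate burden as area times mean intensity, summed over all tumor sites, and check it against known cell numbers. If the pilot peaks, she should fix that day for the main experiment and report peak/start and final/peak. Otherwise, final/start will do.

Any drop deserves a comparison of tolerated dexamethasone with vehicle. The drug prevents the fall in the B16 model, which suggests host immunity, although its effects are too broad to identify the cells responsible.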